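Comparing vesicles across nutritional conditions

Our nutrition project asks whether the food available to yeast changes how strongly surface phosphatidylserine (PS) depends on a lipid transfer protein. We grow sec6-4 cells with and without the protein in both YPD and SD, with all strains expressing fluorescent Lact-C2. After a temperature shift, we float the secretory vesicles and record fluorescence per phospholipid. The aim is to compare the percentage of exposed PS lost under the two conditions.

The two media can give very different PS-independent signals. In SD, this background may reach about two-thirds of the parental reading, several times the background in rich medium. Identical PS losses could therefore look like a nutritional effect. These sizes are not well established, so measure both backgrounds.

1. Grow sec6-4 cho1Δ with the same probe in each medium. It lacks PS and defines zero for that medium only.
2. Add 1 mM ethanolamine to every culture, because cho1Δ needs it and conditions must match.
3. Purify all samples alike with 0.1 M NaCl to limit nonspecific binding. Confirm a shift-dependent phospholipid peak containing Pma1 to identify the vesicles.
4. Within each medium, calculate (mutant − cho1Δ) / (parent − cho1Δ). Compare only these values across media, since raw ratios retain the background. This assumes linearity and equal background among strains, both unverified.
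5. Repeat with independent preparations and report uncertainty, because subtraction amplifies noise. Test the mutant against both controls, and draw no conclusion for a medium in which they overlap.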